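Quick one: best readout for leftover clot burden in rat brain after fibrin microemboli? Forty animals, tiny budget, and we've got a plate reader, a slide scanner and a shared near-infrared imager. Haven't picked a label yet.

I'd label the fibrinogen with a near-infrared dye, such as DyLight 800 NHS ester, and image slices, since brain autofluorescence is low there and forty animals go quickly.

1. Make one labeled clot batch, removing free dye first. Co-inject a few differently colored microspheres to tell clearance from failed delivery.
2. Perfuse with saline, cut 2 mm slices, and scan at fixed settings.
3. Sum the signal per hemisphere, subtract uninjected brain background, and normalize to brains collected immediately after injection.

Pilot two or three rats with a clot dilution series to check sensitivity and linearity. Pilot the timing too, starting within the first few hours, since rat brain can clear small clots (10 to 40 µm) within a day, depending on the preparation. Fluorescence can include retained degradation products, so confirm intravascular clots in a few sections.

If you need counts and sizes, choose a far-red label and the scanner, provided it has a Cy5 channel. Homogenates on the plate reader are a cheap fallback, but less sensitive.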